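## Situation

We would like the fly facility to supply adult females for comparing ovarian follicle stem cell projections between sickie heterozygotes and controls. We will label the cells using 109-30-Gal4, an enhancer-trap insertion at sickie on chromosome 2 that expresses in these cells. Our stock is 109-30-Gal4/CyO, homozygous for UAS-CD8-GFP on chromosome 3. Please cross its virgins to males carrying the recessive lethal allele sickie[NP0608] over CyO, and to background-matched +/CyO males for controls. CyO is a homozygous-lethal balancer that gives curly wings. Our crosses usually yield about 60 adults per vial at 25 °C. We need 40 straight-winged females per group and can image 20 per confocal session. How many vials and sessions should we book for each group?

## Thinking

I'll start with the eggs. Each cross gives four equal classes, and CyO/CyO dies. If the rest survive, a third of the adults have straight wings and half of those are female. That makes ten useful flies per vial, or four vials and two sessions per group.

But what does each straight-winged female carry? She gets one UAS-CD8-GFP from her mother, which should be enough for labelling, so I can drop that worry. She also gets 109-30-Gal4, an insertion at sickie. In the control cross, her father supplies a normal copy of the gene. In the experimental cross, he supplies the lethal allele, leaving her with no untouched copy. She is only a simple heterozygote if the driver leaves sickie working.

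Could the insertion be harmless? Many enhancer traps are. Yet this stock is kept over CyO, while its third chromosome is homozygous. A healthy, fertile driver homozygote would tend to displace the balancer over generations. An unrelated lethal on that chromosome, or deliberate selection, could explain its persistence, but the simplest explanation is that the insertion damages sickie. If so, the experimental class probably dies before adulthood, and the vials fill with curly flies.

Would more vials rescue the numbers? They would at best yield rare escapers with both copies impaired, which is the wrong genotype for the question. The curly sisters are no substitute, because each has either the driver or NP0608, never both. Meanwhile, the intended controls would already be sickie heterozygotes.

I therefore think few or no straight-winged experimental females is the likeliest outcome, though the balanced stock does not prove it. A small complementation cross would settle survival in about two weeks. Among 120 adults I would expect about 40 with straight wings, so their absence would be unmistakable.

I'll request two pilot vials per cross and no confocal sessions yet. If straight wings appear at about a third in both, I'll book four vials and two sessions per group. If they are missing, as I expect, the comparison needs a follicle stem cell driver located outside sickie.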